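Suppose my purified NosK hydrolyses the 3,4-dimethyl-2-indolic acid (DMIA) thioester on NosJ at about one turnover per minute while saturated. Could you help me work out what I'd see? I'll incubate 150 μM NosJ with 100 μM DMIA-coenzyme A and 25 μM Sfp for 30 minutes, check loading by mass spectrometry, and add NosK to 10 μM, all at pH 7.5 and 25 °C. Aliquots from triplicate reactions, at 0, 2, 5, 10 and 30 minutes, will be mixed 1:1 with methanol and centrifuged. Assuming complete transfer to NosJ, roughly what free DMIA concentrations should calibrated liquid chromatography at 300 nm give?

I'll start with the amounts. DMIA-coenzyme A is limiting, so complete transfer gives 100 μM loaded NosJ and leaves 50 μM unloaded. At one turnover per minute, 10 μM NosK releases about 10 μM DMIA per minute, exhausting the substrate in roughly ten minutes.

Could something else release it? I have the thioester sitting at pH 7.5 for up to an hour, but its carbonyl is conjugated to an electron-rich indole and flanked by a methyl group, both of which slow attack. Background cleavage would need to approach 1% per minute to contribute even a tenth of the enzymatic rate, and I expect far less. Sfp, with the magnesium it needs, transfers the acylated arm without cleaving the thioester. Any thiol reductant could exchange with it, but probably slowly. The loading check and zero-time sample would reveal substantial loss, and a reaction without NosK would cover the remaining period.

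Then I consider the methanol. It could form the methyl ester, chemically or through an acyl-enzyme intermediate, or fail to stop NosK instantly. However, uncatalysed methanolysis should be slow near neutrality, and 50% methanol will probably inactivate the enzyme quickly. Ten extra seconds at full speed would add under 2 μM. Free DMIA should remain dissolved during centrifugation, and chromatography separates it from any surviving thioester that also absorbs at 300 nm. Methanol's main effect is simply twofold dilution.

At 0, 2, 5, 10 and 30 minutes, I therefore expect roughly 0, 20, 50, 90 to 100 and 100 μM free DMIA in the reaction, assuming that adding NosK barely changes the volume. The injected supernatants should contain about 0, 10, 25, 45 to 50 and 50 μM. The ten-minute value could fall somewhat lower as NosK loses saturation, but the curve should rise almost linearly and then plateau.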